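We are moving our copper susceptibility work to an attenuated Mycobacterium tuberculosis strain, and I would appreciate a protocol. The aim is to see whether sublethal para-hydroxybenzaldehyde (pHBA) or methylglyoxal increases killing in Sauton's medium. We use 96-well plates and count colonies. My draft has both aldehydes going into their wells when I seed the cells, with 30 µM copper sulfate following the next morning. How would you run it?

Your draft suits pHBA but could give you the opposite answer for methylglyoxal. Expect methylglyoxal to increase killing when added with copper and to reduce it when added beforehand. With pHBA, a 24-hour lead increases killing, while simultaneous addition appears protective.

Those expectations come from one virulent strain background in culture, and the protection has no established size or mechanism. Because your strain is different, give each aldehyde both schedules.

1. Establish a methylglyoxal dose that is nontoxic alone, and check that your strain tolerates 1.2 mM pHBA.
2. On day −1, wash and declump the cells. Dilute them to an OD580 of 0.08 in Sauton's medium with any supplements the strain requires, and dispense about 200 µL per well.
3. Dose the pretreatment wells now. This is the arm in which pHBA should sensitize.
4. On day 0, add CuSO4 at several concentrations around 30 µM, since a single dose will not reliably give partial killing. At the same time, add freshly diluted aldehyde to the simultaneous wells. This is the arm in which methylglyoxal should sensitize.
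5. Carry untreated, copper-only and aldehyde-only wells through each schedule, keeping their time in the medium identical.
6. Incubate for 10 days at 37°C. Plate the undiluted suspension and tenfold dilutions to about 10⁻⁶, because survival could move either way.
7. Work out I = log10(combination / aldehyde only) − log10(copper only / untreated) separately for each timing and copper dose. An I of −1 means tenfold lower survival than copper alone would give, while a positive I means protection. Empty plates provide only a bound.
8. Verify that the aldehydes alone left counts unchanged and that copper alone left countable colonies. Then repeat independently to confirm each sign.

State the schedule with every conclusion, and do not extend the findings to other stresses or to infection.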